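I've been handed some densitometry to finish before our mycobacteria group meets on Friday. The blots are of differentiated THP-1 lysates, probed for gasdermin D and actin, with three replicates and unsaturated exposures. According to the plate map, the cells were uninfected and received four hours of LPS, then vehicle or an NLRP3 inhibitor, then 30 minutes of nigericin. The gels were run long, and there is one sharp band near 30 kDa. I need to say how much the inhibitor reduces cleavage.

First I check what triggered the cleavage, since that decides whether I can take this band at face value. With mycobacterial infection, THP-1 cells can show two fragments around this size, and I would need an LPS plus nigericin lane to pick out the canonical one. These cells never met bacteria, and LPS plus nigericin is the very treatment they received. My vehicle lanes already show the canonical fragment, cleanly resolved. Ordinary densitometry will do. I'll subtract background, divide by actin, and report percent reduction as 100 × (1 − inhibitor/vehicle) for each replicate.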